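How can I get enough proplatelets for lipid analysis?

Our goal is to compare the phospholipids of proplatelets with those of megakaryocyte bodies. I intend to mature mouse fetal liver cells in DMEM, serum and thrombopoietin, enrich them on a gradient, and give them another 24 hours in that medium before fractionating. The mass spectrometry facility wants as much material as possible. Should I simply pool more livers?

Serum can hold down how many mature megakaryocytes make proplatelets, as it does in some mouse fetal liver cultures, and pooling livers would leave that loss in place. Keep serum for maturation, but try omitting it for the 24 hours after enrichment. Reports from different labs conflict, so test both media on three independent batches at matching density and thrombopoietin, counting live and proplatelet-forming cells. If the forming cells gain in absolute number as well as percentage, with adequate viability, harvest your lipid samples serum-free. If they don't, keep serum and pool more livers.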